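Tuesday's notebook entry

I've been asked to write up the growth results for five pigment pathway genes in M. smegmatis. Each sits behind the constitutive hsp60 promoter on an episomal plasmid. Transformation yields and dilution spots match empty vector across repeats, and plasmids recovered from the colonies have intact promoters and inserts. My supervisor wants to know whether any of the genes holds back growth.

Could something be keeping these genes artificially quiet? That would concern me in a screen relying on anhydrotetracycline, where TetR can retain some grip after induction and hold an inhibitor below its threshold. These constructs use constitutive hsp60, so there is no TetR repression to lift, and I can take the comparison as it stands.

I'll divide each construct's colonies per microgram by the empty vector's, attach the spot photographs, and report all five as non-inhibitory at the expression achieved. The write-up can go ahead today.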